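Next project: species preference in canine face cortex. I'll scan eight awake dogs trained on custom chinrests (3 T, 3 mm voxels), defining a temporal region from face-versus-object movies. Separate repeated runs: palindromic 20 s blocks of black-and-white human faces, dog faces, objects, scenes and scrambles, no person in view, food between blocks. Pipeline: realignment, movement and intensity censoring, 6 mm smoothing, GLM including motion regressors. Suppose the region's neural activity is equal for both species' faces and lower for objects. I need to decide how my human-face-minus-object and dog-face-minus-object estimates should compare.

A standard GLM assumes a haemodynamic response shaped on human data, whereas the canine response may peak earlier. A mismatch of roughly one or two seconds matters for brief events, but a 20 s block is dominated by its plateau. Both face conditions also drive the same vessels in the same region, so the modest loss of fitted amplitude should apply about equally. Spillover between neighbouring blocks should be small, and the palindromic order balances linear drift.

Dogs might move more during faces, and their large head muscles lie close enough to temporal cortex for 6 mm smoothing to admit some outside signal. To separate the two estimates, however, movement would have to differ between human and dog faces and survive both censoring and motion regression. Movement common to faces would shift both contrasts together. With trained dogs on chinrests, no visible person and food delivered outside the blocks, a large species-specific residual is unlikely, provided that feeding does not consistently precede one category.

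Selecting voxels for a face response could inflate the estimates if the same data were reused. Here the region comes from separate movie runs, so selection noise does not carry over.

Given equal neural activity, the human-face-minus-object and dog-face-minus-object estimates should both be positive and approximately equal. Their shared object term cancels, so the direct comparison is human faces minus dog faces within each dog, which should centre near zero. Its confidence interval will show how large a preference eight dogs can exclude.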